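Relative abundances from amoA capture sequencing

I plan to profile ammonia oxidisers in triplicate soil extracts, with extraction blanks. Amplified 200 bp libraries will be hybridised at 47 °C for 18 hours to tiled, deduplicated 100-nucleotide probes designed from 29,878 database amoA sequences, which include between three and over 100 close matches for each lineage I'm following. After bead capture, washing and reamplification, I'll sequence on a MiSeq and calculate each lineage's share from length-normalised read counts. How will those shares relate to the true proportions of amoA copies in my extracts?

For read shares to equal copy shares, we need to recover about the same fraction of every lineage. Let's first see whether probes run out. A microgram of library holds roughly 5 × 10^12 fragments, and if amoA makes up one to ten per million, we have around 10^7 targets. A few picomoles of probe is around 10^12 molecules, so overall supply is ample.

Excess does not guarantee that capture finishes, though, because the rate depends on the concentration of probes able to bind each fragment. If we spread that pool over roughly 100,000 distinct sequences in a few tens of microlitres, each is near 1 pM. With a rough rate constant of 10^5 to 10^6 per molar per second, 18 hours lets each probe species capture only about 0.6 to 6% of its target.

Now we put two lineages side by side. Three database matches might give a fragment eight usable probes, recovering roughly 5 to 40%. A hundred matches might give it 250, recovering 80 to 100%. Deduplication removes identical probes, but near-identical variants survive and bind the same targets. Cross-hybridisation from more distant probes, or aggressive clustering, would narrow the gap, but we cannot count on either to close it. Length normalisation does nothing about it.

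We could also get GC bias from the two amplifications, particularly between archaeal and bacterial amoA, although with short fragments and modest cycling that is probably smaller.

So we should expect shares skewed towards lineages well represented in the database, with sparsely represented ones undercounted, plausibly severalfold. Triplicates will reproduce the skew and blanks will not reveal it. Its exact size needs measuring, so we should capture a known mixture spanning the range of probe coverage, or compare with lineage-specific digital PCR, and correct for recovery before reporting the shares as copy proportions.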